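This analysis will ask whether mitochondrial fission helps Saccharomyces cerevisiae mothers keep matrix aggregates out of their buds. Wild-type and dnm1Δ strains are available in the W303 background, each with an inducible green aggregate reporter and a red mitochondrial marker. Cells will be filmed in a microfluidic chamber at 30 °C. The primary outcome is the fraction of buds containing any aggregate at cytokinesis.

The primary contrast will be wild type against dnm1Δ fzo1Δ, which lacks fission but keeps tubular mitochondria. The existing dnm1Δ strain will serve only as a morphology control, because its nets concentrate aggregates and can conceal or invert a retention defect. Adjusting for inherited mitochondrial volume cannot remove that bias, since aggregates are unevenly distributed. A secondary contrast will use dnm1Δ mgm1Δ, whose matrix is thought to be discontinuous, to examine residual clustering through the matrix.

Both double mutants will be derived from dnm1Δ to preserve mitochondrial DNA. Imaging every ten seconds will verify tubules and absent fission.

After a 90-minute induction, we will track aggregate number, mean distance from their centroid, and location in nets or tubules for at least 90 minutes. Inheritance will be scored in 200 cells per strain, overall and at matched starting counts.

Slower clustering together with greater inheritance in the double mutants will count as support for a role of remodeling. We will not attribute it to fission alone, because both also lack fusion and Mgm1 additionally shapes cristae.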